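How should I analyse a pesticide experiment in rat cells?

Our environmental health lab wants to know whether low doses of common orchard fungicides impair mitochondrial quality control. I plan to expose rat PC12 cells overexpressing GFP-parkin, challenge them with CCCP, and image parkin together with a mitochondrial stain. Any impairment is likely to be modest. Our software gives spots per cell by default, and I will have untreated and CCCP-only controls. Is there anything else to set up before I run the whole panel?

Yes, make sure that your score can see a modest decrease, which those two controls cannot tell you.

In SH-SY5Y cells overexpressing tagged parkin, spots per cell goes up with CCCP but can miss partial inhibition by kenpaullone. Spot intensity and total spot area catch it. Those cells can pile parkin into one or two big blobs, and the odds are that inhibition whittles the blobs down without removing them. In H4 cells, by contrast, the percentage of cells with more than three spots does detect that drug. Your rat cells could behave like either line, so run a pilot.

1. Prepare at least three plates with untreated, CCCP-only and partly inhibited wells. Kenpaullone at 1–10 μM is worth trying for the last group, subject to confirming that it acts in PC12 cells.

2. Look at the images and masks. If the spots are few and large, suspect that counting will struggle. Check that the maximum object size lets the big ones through.

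3. Export the count and the summed spot area for each cell. Also export relative intensity, which is mean GFP in the spots divided by mean GFP in the rest of that cell's cytoplasm. None of this needs extra imaging.

4. Report the fraction of cells with no spots. Their area is zero, but their ratio must be stored as missing.

5. Check the mitochondrial stain, both now and during the panel. A fungicide that changes how mitochondria bunch together could conceivably move area and intensity without affecting recruitment.

6. Average by well and compare effect sizes for all three measures. The gap that matters most is between CCCP-only and partly inhibited wells, relative to well-to-well scatter.

If no measure shows that gap, try revised segmentation or a longer CCCP exposure before going further. If counts show it reliably, you can keep them. Otherwise, run the panel on intensity and area once they have resolved it across your pilot plates.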